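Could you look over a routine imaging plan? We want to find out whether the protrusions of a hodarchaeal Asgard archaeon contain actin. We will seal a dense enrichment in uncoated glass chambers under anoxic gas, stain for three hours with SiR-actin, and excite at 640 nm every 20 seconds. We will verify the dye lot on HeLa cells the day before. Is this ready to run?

Your positive control and your sample carry widely separated versions of the target. Detection depends on a close local match, so a tool can pass its control and still overlook a relative. Genome screening has the same trouble: a database search can find the gene *ail* in one Yersinia species yet miss it in carriers from another, probably because the stored reference is too different.

Your HeLa cells resemble the species in which the search works. They can show that the dye is good, but dark archaea might still be full of actin, and you could wrongly report that their protrusions lack it. For your lineage this is only a suspicion, so add a pilot before the real run.

In Ca. Lokiarchaeum ossiferum, merit in eukaryotes is no guide: SiR-actin and FastAct_X barely stain, while the original FastAct labels bodies and moving protrusions. Start with SPY650-FastAct at 1:1,000 for at least three hours, with the other two probes in separate chambers. A useful probe should light up your archaea while bacterial partners and unstained cells stay dark. If none does, leave the question open. Otherwise, choose the lowest concentration that reveals protrusions that still move. FastAct seems to cut their growth speed by about half in Lokiarchaeum, so measure any rates in unstained cells.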